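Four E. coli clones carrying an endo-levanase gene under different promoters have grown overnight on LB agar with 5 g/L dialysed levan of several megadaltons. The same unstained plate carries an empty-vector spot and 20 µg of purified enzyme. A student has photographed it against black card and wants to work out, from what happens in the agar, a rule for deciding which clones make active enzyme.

The levan is very large and unstained, so the photograph records light scattering, which need not fall as bonds break.

Enzyme spreads outwards, so digestion decreases with distance. Partly cut levan can be cloudier than intact levan, possibly through aggregation, though that is untested. Further cutting probably clears it. Concentrated enzyme can therefore give a clear centre, a turbid ring and unchanged agar beyond, while an active clone may reach only the turbid stage. It follows that either change marks a candidate.

This sequence is thinly evidenced, but internal cuts should yield fragments of many lengths, which gives a direct check. Melt plugs from beneath the spots, each zone, its border and distant agar at 100°C. Load 0.5 µL on a silica thin-layer plate beside levan, fructose, sucrose, 1-kestose and nystose. In a fume hood, develop twice with chloroform, methanol and water (90:65:15). Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heat at 120°C for 10 minutes. A ladder missing from distant and empty-vector plugs supports endo-levanase activity.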